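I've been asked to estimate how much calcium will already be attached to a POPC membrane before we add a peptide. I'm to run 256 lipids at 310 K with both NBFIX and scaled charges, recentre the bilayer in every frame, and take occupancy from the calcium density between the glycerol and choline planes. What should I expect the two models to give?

Membrane drift would smear the peaks, but recentring takes care of that. What bothers me is calling something attached because it turns up in the same place. Whenever a method collects a whole neighbourhood, mere residents swell the bound fraction. I remember that proteins released by digesting a bacterial wall get labelled covalently anchored, though digestion frees trapped ones just as well.

My slab is that digest. It holds ions gripping lipid oxygens together with ions still wrapped in water. I could well get two similar occupancies, with the NBFIX one especially inflated, and tell the peptide people that their starting surfaces are equivalent.

They won't be, since on phosphatidylcholine NBFIX cuts direct binding heavily without having to move ions to another depth. So I'll count every calcium within 0.325 nm of a phosphate or carbonyl oxygen, only once even if it bridges lipids. I'll report the mean per lipid against bulk concentration, expecting NBFIX to come out well below. Should we switch to a phosphatidylserine mixture, I'll add carboxylate oxygens and drop that expectation.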